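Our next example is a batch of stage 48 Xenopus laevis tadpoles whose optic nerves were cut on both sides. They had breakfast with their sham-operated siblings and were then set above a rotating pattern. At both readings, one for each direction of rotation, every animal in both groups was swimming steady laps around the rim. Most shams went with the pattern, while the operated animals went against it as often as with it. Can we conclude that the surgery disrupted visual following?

Yes, we can. You might hesitate over that breakfast, because full tadpoles often sit still, and an animal with no direction to score can be mistaken for a blind one. That is why we normally withhold food for about 24 hours before this test. But look at what these animals were doing: all of them were swimming laps at both readings. Inactivity took nothing away from either score, so there is no reason to repeat the session after a fast. Average the two following fractions, compare the groups as usual, and read the difference as a loss of visual following.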